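A glass vial can stay purple after an hour in ethanol. The colour is crystal violet, used to measure bacterial films, and only the dye that dissolves gets read. Because treated films may retain more than controls, a true rise in staining can vanish unless the residue is extracted with acetic acid.

Something similar happens when hexane is used to strip fat from a lipid extract in aqueous methanol. Part of the ceramide departs with the hexane, while phospholipids remain to be measured. Both analysts set aside a fraction that holds more of one target than of another.

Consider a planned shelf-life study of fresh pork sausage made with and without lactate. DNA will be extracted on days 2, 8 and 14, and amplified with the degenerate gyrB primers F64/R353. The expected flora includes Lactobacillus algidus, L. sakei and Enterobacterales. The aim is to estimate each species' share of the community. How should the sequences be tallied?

A tally restricted to gyrB would be the ethanol reading, with the other sequences left in the vial. Any species concentrated in that residue would seem scarcer than it is, and a spoilage candidate could be dismissed.

Which species suffer is a property of the primers. They also amplify the paralogue parE, giving about 80% of L. algidus reads, 30% of L. sakei reads and none from Enterobacterales. If each group produced 1,000 reads, the gyrB counts would be 200, 700 and 1,000. L. algidus would shrink from a third of the sample to about a tenth.

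No second extraction is needed here, because the missing reads are already in the file. Assign them against gyrB and parE together, add the two counts for each species, and divide by the sample's combined total. Do not halve species that yield both genes, since summing does not inflate them. Verify the proportions with a mock community.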